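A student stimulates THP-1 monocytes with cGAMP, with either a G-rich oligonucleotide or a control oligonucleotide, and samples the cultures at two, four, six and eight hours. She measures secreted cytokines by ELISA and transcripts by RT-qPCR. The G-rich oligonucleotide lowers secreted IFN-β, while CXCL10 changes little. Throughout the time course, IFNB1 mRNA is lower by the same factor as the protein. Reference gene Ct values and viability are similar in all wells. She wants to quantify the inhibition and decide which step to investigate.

Protein accumulates in the medium because transcripts are translated and their products are exported. Ignoring degradation and uptake, P = N × k × s × A, where N is cell number, k is the translation rate per transcript, s is the fraction secreted, and A is the area under the curve of mRNA per cell against time. Dividing treated by control values at equal cell number gives R_protein = R_k × R_s × R_mRNA.

When protein falls but mRNA does not, something after the transcript must explain the gap. Transfected G-rich DNA can cause this by shutting down translation, and normal CXCL10 offers no reassurance because it can escape. That pattern calls for direct translation measurements.

Here, however, mRNA falls by the same factor as protein throughout the experiment. R_k × R_s is therefore close to one, and transcript abundance accounts for the loss. The ordinary expression analysis is appropriate.

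1. Read IFN-β concentrations from the ELISA standard curve, correct for dilution, and divide treated by control values within each experiment.
2. For each RNA sample, calculate ΔCt = Ct_IFNB1 − Ct_reference.
3. At each time, calculate ΔΔCt = ΔCt_treated − ΔCt_control. Relative mRNA is 2^(−ΔΔCt), provided both assays amplify with nearly perfect efficiency.
4. Average the log ratios across independent experiments, calculate confidence intervals, and convert back. Percent inhibition is 100 × (1 − ratio).
5. Investigate the steps that set transcript abundance. Check delivery of the stimulus, then immunoblot for phosphorylated TBK1 and IRF3 alongside their total proteins. If signaling is intact, examine IFNB1 transcription and mRNA decay.
6. Repeat with other oligonucleotide batches, since effects on interferon mRNA can vary between them.

The student can report that the oligonucleotide reduces IFNB1 mRNA, with a corresponding fall in secretion. She does not need polysome gradients to explain this result.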